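Competitive antibody assays are supposed to tell how much intact antigen a vaccine retains. I have been reading that the preservative thimerosal lowers their signal and alters the curve's slope, perhaps by damaging assay components. The general point is that a bystander in the sample can change both the height and the shape of a response.

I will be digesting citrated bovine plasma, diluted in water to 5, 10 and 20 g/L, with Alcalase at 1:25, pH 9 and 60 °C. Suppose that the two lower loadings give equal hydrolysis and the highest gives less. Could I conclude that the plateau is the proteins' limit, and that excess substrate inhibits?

My bystanders are the small solutes, present in every run and most concentrated in the last. They could lower the plateau and create the drop, so neither conclusion would follow. Vaccine workers match the preservative in their reference, but to learn a limit I need the interference gone.

Dialysable components of this plasma hold hydrolysis about a third down even at 5 g/L, plateau or not. I will dialyse cold at a 14 kDa cutoff until the water settles near 1 µS/cm, remeasure protein, and make the series from that. Beside untreated controls, I expect it to reach about 19% at all three loadings, with the apparent substrate inhibition gone.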